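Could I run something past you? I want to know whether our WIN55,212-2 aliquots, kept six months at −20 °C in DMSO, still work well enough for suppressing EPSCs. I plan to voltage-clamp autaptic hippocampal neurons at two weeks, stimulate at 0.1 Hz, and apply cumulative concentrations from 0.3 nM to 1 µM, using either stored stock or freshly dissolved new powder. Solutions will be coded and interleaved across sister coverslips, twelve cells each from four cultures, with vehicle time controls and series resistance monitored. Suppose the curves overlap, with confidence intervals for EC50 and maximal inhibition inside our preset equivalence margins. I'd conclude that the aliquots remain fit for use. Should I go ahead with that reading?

Cumulative dosing is simplest with a soluble drug that equilibrates quickly and gives a stable response. WIN55,212-2 is lipophilic and acts on a receptor that can desensitise, so we need to ask whether either property could make a weakened stock look normal.

The compound can stick to tubing, accumulate in membranes and wash out slowly, so the concentration at the synapse may differ from the nominal one. Ascending doses avoid the need for washout within a cell, and both stocks face the same losses. Carryover between coverslips could blur a difference, but substantial contamination should flatten the low end of the curves. Desensitisation may likewise shift the absolute EC50, yet it should affect both arms alike under the same schedule.

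Receptor reserve is the more tempting objection. At a saturating concentration, a partly degraded stock could still suppress EPSCs fully. However, we are running from 0.3 nM to 1 µM, which should span the rising part of the curve. If half the active drug had gone, we would expect the apparent EC50 to roughly double even with an unchanged maximum, and our margins address both quantities.

Autaptic neurons also vary in cannabinoid sensitivity, and their EPSCs can run down. Interleaved sister coverslips spread that variation across the arms, while vehicle time controls and series resistance monitoring separate drug action from a deteriorating recording. Excessive variability would tend to widen the intervals and make equivalence harder to show. Finally, overlapping curves cannot establish chemical purity, but we are only claiming that the aliquots work in this assay.

I would go ahead with that reading. If both intervals fall inside the preset margins, I am quite confident that the risk of a practically important loss of activity is low.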